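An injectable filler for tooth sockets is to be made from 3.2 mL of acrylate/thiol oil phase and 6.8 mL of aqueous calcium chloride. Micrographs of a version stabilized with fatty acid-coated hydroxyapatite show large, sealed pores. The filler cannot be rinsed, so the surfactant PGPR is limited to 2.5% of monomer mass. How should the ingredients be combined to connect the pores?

Each pore in a micrograph is the cast of a droplet, so start from how droplets acquire their coatings.

A water volume V, split into droplets of diameter d, has area A = 6V/d. At constant droplet size, each third of the water therefore creates about a third of the interface.

Surfactant present from the outset meets unanchored particles, probably changes their wettability, and can prevent a stable emulsion. Surfactant added after all the water meets finished particle shells, and a small dose may leave them sealed. It should therefore arrive when most particles are anchored but some interface has yet to form.

The procedure follows. Disperse particles and initiator in the monomers, then incorporate two water portions of about 2.3 mL each. Add the PGPR, diluted in an equal mass of the recipe's thiol, then incorporate the remaining water and cure. Emulsify by shaking throughout, because centrifugal mixing may fail with particles.

This mechanism is unproven and outcomes vary among labs. Test all three timings at equal dose, inspecting fracture surfaces for windows.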